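When does more deliver less? Software that identifies peptides gives each mass spectrum to just one candidate sequence. Adding unreliable candidates lets impostors take spectra from the right answers, and correct identifications decline.

Likewise, enzymes tethered to fat droplets in yeast can make less product together than the best tethered enzyme does alone, probably for lack of room. Both cases add contenders without enlarging what they contend for.

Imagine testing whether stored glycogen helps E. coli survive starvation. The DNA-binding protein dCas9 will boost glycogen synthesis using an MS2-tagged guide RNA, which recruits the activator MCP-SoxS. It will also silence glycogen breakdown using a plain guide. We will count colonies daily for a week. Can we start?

The two jobs rely on one pool of protein, so a gain for either can be the other's loss. Like the spectra and the droplet surface, dCas9 can be claimed by a rival, and plain guides appear to claim it better than tagged ones. Synthesis may barely rise, leaving us to underrate storage as a survival aid.

Some mixed designs work and labs disagree, so this calls for a check. Neither guide can be dropped, so build both on the same MS2 scaffold. Aim the silencing guide inside the breakdown gene glgP, downstream of the promoter and the synthesis genes that share its operon, where it should repress even with SoxS attached. Before starving anything, confirm the knockdown and test a version with no binding site, which should leave activation unchanged.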